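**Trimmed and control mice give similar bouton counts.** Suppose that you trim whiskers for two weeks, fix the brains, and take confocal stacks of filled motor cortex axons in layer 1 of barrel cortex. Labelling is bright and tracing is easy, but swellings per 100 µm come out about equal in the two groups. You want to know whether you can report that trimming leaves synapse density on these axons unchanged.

Run a sensitivity calculation before reporting no change. Equal swelling counts can conceal unequal synapse densities, because some swellings have no synapse and some synapses have no swelling. On this pathway, a provisional expectation is that about 63% of swellings are synaptic, but results depend on the lab, so verify it in your preparation.

1. Compute p × N / (s × L) for each group. N is the swelling count, L is axon length, p is the synaptic share of swellings, and s is the optically detected share of presynaptic sites.
2. Vary p and s widely and separately for trimmed and control mice. A claim of no change will fail if p/s differs appreciably between them.
3. To support that claim, align confocal stacks with volume electron microscopy, ideally from several mice in each condition. Examine swellings for p and the stretches between them for s. A stricter size threshold is no substitute.
4. Compare the corrected densities, including the uncertainty in both fractions.

Without electron microscopy, state that varicosity density was similar and present the range from step 2.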